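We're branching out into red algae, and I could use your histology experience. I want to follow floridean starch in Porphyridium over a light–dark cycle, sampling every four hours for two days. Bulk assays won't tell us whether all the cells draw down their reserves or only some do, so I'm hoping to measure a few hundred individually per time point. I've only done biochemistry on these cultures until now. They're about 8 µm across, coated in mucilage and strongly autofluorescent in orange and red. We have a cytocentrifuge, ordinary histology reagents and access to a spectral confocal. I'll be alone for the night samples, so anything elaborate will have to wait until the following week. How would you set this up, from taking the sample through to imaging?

I'd fix in cold methanol, bank the cells, then stain everything together with PAS and measure its fluorescence per cell. Methanol extracts chlorophyll and largely quenches phycoerythrin, and each night sample takes about ten minutes.

1. Pilot the method on end-of-day and end-of-night cells, including a week's storage. Check that they differ and that signal outweighs residual autofluorescence.
2. Sample three independent cultures, using dim light at night. Spin 1 to 2 mL at about 2,000 g for three minutes and rinse in saline matched to the medium. Freeze a parallel pellet for your bulk assay.
3. Resuspend in about 50 µL saline to prevent clumping, add 1 mL cold methanol while mixing, and store at −20 °C.
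4. The following week, change the methanol until no more green comes out, rehydrate, and cytospin about 30,000 cells onto each coated slide.
5. Treat with 0.5% periodic acid for ten minutes, rinse, and stain in Schiff's for fifteen. Give three sulfite rinses, wash and mount. Randomize slides and include the same reference sample in every rack.
6. Include no-periodate and amylase-digested controls. The digest matters most, because mucilage can also stain and only the digestible signal counts as starch.
7. Excite at 561 nm and start by collecting 580 to 650 nm, unmixing against unstained cells if needed. Set exposure on the brightest sample, keep it fixed, and take whole-cell stacks at about 0.5 µm steps.
8. Outline cells in transmitted light so empty ones still count. Record summed fluorescence and size, since division lowers starch per cell without any consumption, and plot distributions for each culture.

If mucilage dominates, add warm saline washes and measure only inside the cell outline. If methanol distorts the cells, fix first in 2% formaldehyde for twenty minutes, accepting more autofluorescence. If fluorescence plateaus while bulk starch keeps rising, shorten the oxidation or dilute the Schiff's.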